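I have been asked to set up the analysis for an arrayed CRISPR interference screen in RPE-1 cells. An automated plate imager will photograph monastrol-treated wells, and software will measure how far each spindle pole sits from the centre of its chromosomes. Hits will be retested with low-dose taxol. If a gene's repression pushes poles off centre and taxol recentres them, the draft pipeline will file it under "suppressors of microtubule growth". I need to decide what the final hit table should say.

I should rename that category "involved in spindle microtubule dynamics, direction undetermined". An automated offset is still a measure of monoaster asymmetry, and in HeLa cells taxol-rescued asymmetry appears after depletion of DRG1, which helps microtubules assemble. The draft label could put such a protein in exactly the wrong class.

For priority hits, I will test purified protein for promotion where tubulin controls stay unassembled, and for inhibition where they polymerise. I will also chill repressed and control cells on ice for an hour and follow prometaphase spindle volume during rewarming, starting at time zero. Since results are not the same from lab to lab, I will compare their mitotic EB3 comet speeds too.

Is this sure to sort my hits? I can rely on the screen to flag involvement, and agreement between biochemistry and regrowth is a workable basis for a role. Whether the DRG1 pattern extends to RPE-1 cells isn't established, so the comet comparison is a check worth trying that could go either way. I will ship the table with the neutral heading and add roles as independent evidence supports them.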